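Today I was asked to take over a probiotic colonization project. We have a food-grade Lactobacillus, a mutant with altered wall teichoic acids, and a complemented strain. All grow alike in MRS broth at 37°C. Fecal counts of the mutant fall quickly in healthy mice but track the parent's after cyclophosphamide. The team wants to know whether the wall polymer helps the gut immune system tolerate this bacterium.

I cannot answer from one incubator setting. A mouse gets close to 38°C nightly, and a wall mutant could fail there despite looking healthy at 37°C. The drug can also take about a degree off core temperature, which might selectively help this strain.

My first job is to run curves and dilution spots for all three strains at 36, 37, 38 and 39°C, probing the wells to ±0.2°C. I will plot mutant growth rate divided by parent growth rate from three independent runs and see whether complementation fixes any decline.

Then I need light-phase and dark-phase core readings from both mouse groups. Unchanging relative growth and viability over those temperatures would argue against cooling. Otherwise, I will ask for treated mice warmed to match controls. If their mutant counts fall again relative to the parent's, temperature is implicated.

Even continued rescue would not prove immunity, because cyclophosphamide also disturbs the gut lining and microbiota. The cooling idea rests on sparse fungal lung evidence, so I must test whether it applies here.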